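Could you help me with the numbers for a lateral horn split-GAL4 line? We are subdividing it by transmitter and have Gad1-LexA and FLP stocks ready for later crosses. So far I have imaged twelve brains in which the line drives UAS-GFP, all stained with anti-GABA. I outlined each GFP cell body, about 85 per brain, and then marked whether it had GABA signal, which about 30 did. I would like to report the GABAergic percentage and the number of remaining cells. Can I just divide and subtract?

Yes, you can. Those calculations become unreliable when someone counts a parent line in one set of flies and a flip-out intersection in another. Because the genotypes and reporters differ, the intersection can include cells absent from the parent count, and its total cannot be assumed to be a part of that whole.

You outlined the GFP cells first and scored GABA within those very cells. Each cell in your numerator is therefore already in your denominator, and GABAergic neurons elsewhere in the brain never enter the calculation. The images you have are enough for the following analysis.

1. Make a table with one row per brain. Record the number of GFP-positive cells as N and the number of those also positive for GABA as G.
2. Calculate the GABAergic percentage for each brain as 100 × G/N. Your approximate counts put it near 35%.
3. Calculate the remainder for each brain as N − G. This should come to about 55 cells.
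4. Summarise N, G, the percentage and the remainder with a mean and standard deviation across brains. Your sample size is twelve, since the animal is the unit of replication. Plot the individual values so that readers can see the spread.
5. State the full genotype, the region counted and your criterion for calling a cell GABA-positive. Say explicitly that both labels were scored in the same specimens and that only GFP-positive cells were included.
6. Call the remainder GABA-negative cells of the line, because this stain does not tell you which other transmitters they use.

You can then write that about 35% of the neurons labelled by this line are GABA-immunoreactive and about 55 per brain are not, substituting the exact means and spreads from your table. There is no need to wait for the later crosses before reporting either figure.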